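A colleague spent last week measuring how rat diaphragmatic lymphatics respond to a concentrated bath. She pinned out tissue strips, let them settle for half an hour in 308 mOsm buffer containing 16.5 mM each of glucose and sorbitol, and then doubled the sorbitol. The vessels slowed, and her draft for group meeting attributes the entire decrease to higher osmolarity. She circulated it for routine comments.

Repeat the experiment with mannitol in place of sorbitol. At your starting dose, sorbitol alone removes about a fifth of the contraction rate, and doubling it deepens that inhibition, so the draft probably overstates the osmotic effect.

Do not carry over the half-hour soak, which would exhaust mannitol's roughly 20 dependable minutes. Settle the strips in glucose-only buffer, first checked against about 5 mM glucose to exclude suppression. Verify that switching to 16.5 mM each of glucose and mannitol preserves frequency at unchanged osmolarity. Then take a five-minute baseline, double the mannitol and finish within 15 minutes.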